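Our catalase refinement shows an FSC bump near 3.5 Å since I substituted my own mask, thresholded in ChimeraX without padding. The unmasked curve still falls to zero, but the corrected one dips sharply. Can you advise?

Your mask is almost certainly too tight and too sharp. A hard edge cutting through density imposes the same features on both half-maps, creating false correlation. The corrected FSC uses phase randomization to subtract that contribution, and a sharp dip where randomization begins is typical when the mask effect is large. Since the unmasked curve falls to zero, your particles are probably fine.

Remake the mask from a map low-pass filtered to about 15 Å. Choose a threshold that encloses the whole tetramer without solvent specks, extend it by about 3 to 5 Å, and add a soft cosine edge of about 6 to 10 Å, at least five pixels wide. RELION's Mask creation and cryoSPARC's Volume Tools both do this, but take those widths in pixels. Check that the box, pixel size and origin match the half-maps. If the ChimeraX volume was cropped or generated from a model, use volume resample with the onGrid option first.

The quickest test is to rerun only post-processing or FSC validation on your existing half-maps with the new mask. The phase-randomized curve should drop to near zero just beyond the randomization point, and the corrected curve should closely follow the masked one. A tiny notch at that point is harmless, as is a gentle shoulder that also appears unmasked. If a large dip remains, add another three or four pixels to both the extension and the soft edge, or return to the automatic mask, which usually suits something as compact as catalase.

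If you also used the hard mask during refinement, rerun that job with the soft one from a reference filtered to 20 to 30 Å, because the alignments may have been biased. Report the new corrected resolution at 0.143, even if it is slightly worse, and redo the sharpening. Before launching, look at slices through the mask, since a surface view hides the edge profile. You should see a smooth fade with no internal holes.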